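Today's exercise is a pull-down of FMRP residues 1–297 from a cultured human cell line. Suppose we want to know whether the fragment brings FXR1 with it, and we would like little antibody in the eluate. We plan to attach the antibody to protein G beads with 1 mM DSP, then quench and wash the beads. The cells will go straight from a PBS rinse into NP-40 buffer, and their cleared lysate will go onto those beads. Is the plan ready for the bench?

Yes, it is, although this protein and this reagent should make you stop and think. When cells of a cultured human line are treated with 0.5–1 mM DSP, most of this FMRP fragment ends up in the pellet after mild lysis. The antibody never meets it. That is why we start at about 10 µM when we crosslink the cells themselves.

Now follow the DSP in today's plan. It meets antibody and protein G, and then it is quenched and washed away. The cells are lysed and the lysate is cleared without any exposure to it. It has no opportunity to tie the bait into a large network or to make the cells harder to extract. Lowering the dose would do nothing for the bait and would risk leaving the antibody poorly attached.

So we proceed in the ordinary way. First, bind the antibody to the protein G beads, and prepare the customary control beads with nonspecific IgG. Wash both into PBS, because amine buffers consume DSP.

Second, dissolve DSP freshly in dry DMSO, dilute it to 1 mM in the bead suspension, and mix for 30 minutes at room temperature. Quench with 20 mM Tris, pH 7.5, for 15 minutes. Rinse briefly with acidic glycine to remove unattached antibody, and wash the beads into lysis buffer.

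Third, rinse the cells, lyse them in ice-cold NP-40 buffer with protease inhibitors, and spin. Save a little supernatant as input and rotate the rest with the beads in the cold.

Fourth, wash the beads and elute with acidic glycine. Take the eluate off the beads and neutralize it before adding reducing sample buffer, since reduction cleaves DSP and would free the antibody.

Finally, blot the input and eluates for the fragment and FXR1. Couple your beads at 1 mM and run the experiment as written.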